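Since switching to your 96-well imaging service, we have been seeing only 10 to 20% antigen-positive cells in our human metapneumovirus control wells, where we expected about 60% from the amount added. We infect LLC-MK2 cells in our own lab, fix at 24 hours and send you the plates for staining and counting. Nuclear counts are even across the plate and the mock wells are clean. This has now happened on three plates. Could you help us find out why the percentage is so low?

The likeliest cause is less infectious virus than calculated, since hMPV loses titer with freezing and thawing. Also, 60% positive requires about 0.9 infectious units per cell, so check your cell count at infection and whether the titer was in TCID50 or focus-forming units.

Because this began with the switch, our staining or threshold could also be missing dim cells. Ask us to review the existing images first.

Next, infect duplicate plates with twofold dilutions of a fresh aliquot, washing off serum and using your usual trypsin. Fix wells at 24 and 48 hours, stain one plate your previous way, and send us the other. Higher counts with your method implicate our detection, while recovery at 48 hours suggests timing or spread. If both stay low, retiter the stock.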